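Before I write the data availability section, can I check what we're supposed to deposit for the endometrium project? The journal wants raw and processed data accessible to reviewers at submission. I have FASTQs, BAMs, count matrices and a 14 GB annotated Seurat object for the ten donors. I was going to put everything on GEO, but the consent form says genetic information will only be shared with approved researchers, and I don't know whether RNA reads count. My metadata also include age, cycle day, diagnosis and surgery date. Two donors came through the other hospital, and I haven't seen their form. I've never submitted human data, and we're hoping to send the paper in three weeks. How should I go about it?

Treat RNA reads as genetic information, because they reveal donors' variants. Put FASTQs under controlled access in EGA (or dbGaP if NIH-funded). BAMs are usually unnecessary. Counts and cell annotations can go on GEO, consent permitting, with a reviewer token. The Seurat object is optional.

Remove surgery dates, band ages and recode donor IDs, including inside that object. Keep cycle day and diagnosis unless identifying.

Today, request the other hospital's form and ask your data governance office to review both. Upload nothing from those two donors until cleared.

Start the archive application now, since approvals can exceed three weeks, and ask the editor whether a pending accession is acceptable. Once deposited, write: "Raw reads are available to approved researchers through EGA [accession], and processed data through GEO [accession]."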